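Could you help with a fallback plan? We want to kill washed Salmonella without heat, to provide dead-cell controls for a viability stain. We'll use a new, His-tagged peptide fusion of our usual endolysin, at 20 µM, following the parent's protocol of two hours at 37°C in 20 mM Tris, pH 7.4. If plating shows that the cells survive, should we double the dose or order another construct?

Both options keep a procedure that was chosen for a relative of your protein. Close relatives can have different requirements, and the one that inherits the method then looks worse than it is. Lipid chemists see this when an acid treatment that splits the surface molecules of several bacterial strains barely touches those of another, possibly because its sugars differ. Changing the conditions gets the reaction going.

Your hand-me-downs are the buffer and the two-hour limit. They could make you abandon a fusion that would do the job, and extra enzyme is no sure cure, since higher doses sometimes kill less.

Change the liquid and the timing first. A fusion may leave viable counts untouched for twelve hours in salt-free Tris at pH 7.4, yet kill in Tris at 8.0 or HEPES at 7.4. We don't know the mechanism, and the parent's preference is no guide. Split cells at a million CFU/mL among 20 mM Tris and HEPES, each at pH 7.4 and 8.0, checked warm. Pair each tube with a storage-buffer control, then neutralise and plate at 0, 1, 3, 6 and 12 hours. If a condition kills while its control stays healthy, titrate from 2.5 to 40 µM there. Order another construct if all remain negative.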